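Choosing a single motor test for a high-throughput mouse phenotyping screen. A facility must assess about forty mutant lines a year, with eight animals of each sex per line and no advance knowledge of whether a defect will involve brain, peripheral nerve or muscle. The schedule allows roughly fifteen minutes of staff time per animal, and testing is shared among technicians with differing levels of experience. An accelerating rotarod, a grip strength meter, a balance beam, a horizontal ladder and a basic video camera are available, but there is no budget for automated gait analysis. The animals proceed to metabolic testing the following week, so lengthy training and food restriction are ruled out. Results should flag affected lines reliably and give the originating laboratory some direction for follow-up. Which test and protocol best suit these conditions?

A filmed balance beam test is the best fit. Brain, nerve and muscle defects can all impair crossing, and the footage offers clues that a fall time alone cannot.

1. Set up an 80 cm run, 50 cm above padding, ending in a dark box. Fix the camera side-on, with a mirror showing the far feet.
2. Weigh each mouse and give three practice crossings on a beam about 25 mm wide.
3. After ten minutes' rest, film two crossings each on 12 mm and 6 mm beams, capped at 60 s. Rotating through cagemates should leave about five minutes per animal for scoring.
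4. Score hindfoot slips blind as the primary measure, recording crossing time, falls and refusals separately. Shared reference clips keep technicians consistent.
5. Compare with concurrent, background-matched wild types, accounting for sex, weight and batch, and retest flagged lines.

Send the originating laboratory clips with tentative pointers. Swaying or tremor suggests cerebellar follow-up, misplaced feet suggest sensory testing and nerve conduction, and dragging or low posture suggests neuromuscular work.

Pilot with a known impaired line first. If technicians cannot agree on scores, fall back on three rotarod trials at 4 to 40 rpm over five minutes, which is easier to standardize. Film them, time the first full passive rotation, and count rotations until the fall or cutoff, since stopping earlier can miss lines that hold on poorly. Shorter walking suggests coordination follow-up, while similar walking with fewer rotations and earlier falls suggests checking grip, weight and motivation. That split needs mice that cling, and cannot locate the defect. Grip strength wins only if the lines become mainly neuromuscular.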